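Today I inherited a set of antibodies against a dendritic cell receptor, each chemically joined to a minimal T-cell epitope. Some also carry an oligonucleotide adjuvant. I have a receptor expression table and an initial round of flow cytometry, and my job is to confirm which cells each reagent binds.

I cannot rely on the table, since either cargo might bind receptor-negative cells, even on ice. Not every epitope will, so I must test each. I'll stain below saturation beside isotypes with matching cargo, pretreating for 15 minutes with unlabelled antibody at 100 µg/ml, free epitope at 15 µM or non-stimulatory phosphorothioate oligonucleotide at 5 µM, alone and together. Whichever competitor removes the signal left by receptor blockade identifies the extra route. Where that is peptide, I'll propose a longer version or, preferably, a genetic antigen fusion, and retest.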